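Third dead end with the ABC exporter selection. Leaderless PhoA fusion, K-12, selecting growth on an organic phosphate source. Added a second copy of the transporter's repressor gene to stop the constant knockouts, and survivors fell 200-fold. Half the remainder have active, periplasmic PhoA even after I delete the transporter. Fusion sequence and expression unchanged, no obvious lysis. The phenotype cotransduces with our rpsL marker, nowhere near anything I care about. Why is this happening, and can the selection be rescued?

You have almost certainly selected prlA alleles of secY. The gene lies in the ribosomal protein cluster close to rpsL, and these mutations let the Sec channel export proteins with defective or absent signal sequences, including leaderless PhoA. Your second repressor copy worked: it removed the common knockouts and exposed this rarer class. Sequence secY in three or four isolates to confirm. If it is wild type, sequence the genome of a clean transductant.

The selection is probably rescuable, and I'd proceed in this order:

1. Examine the other half of your survivors, since you may already have what you want. Transduce in the transporter deletion, keep those that lose PhoA activity, and confirm that complementation restores it. Check both repressor copies and the transporter's promoter, as operator mutations and dominant negative repressors can still get through.
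2. Make that sorting routine. Put the transporter under an inducible promoter, select with inducer, then replica plate onto BCIP indicator plates with and without it. Keep colonies that are blue only when induced. This also removes the repressor problem, but suits a hunt for transport mutants better than one for native regulators.
3. If you want changes in the transporter itself, mutagenise only that region by error-prone PCR or localised P1 mutagenesis, and move it into a fresh host. Your mutants should then greatly outnumber spontaneous prlA alleles.
4. If Sec bypass still dominates, add a second screen for export of the native substrate, or change reporters. Test any replacement in one of your prlA isolates first, because beta-lactamase can have the same weakness.

I wouldn't repeat the duplication trick with secY, because prlA alleles are generally dominant. Nor would I rely only on rpsL linkage to discard bypass mutants, since prl alleles also arise in secE, secG and secA.

When you assay PhoA, include about 1 mM iodoacetamide in the harvesting and assay buffers. Cytoplasmic PhoA can fold and activate once cells stop growing, making weak candidates look real.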